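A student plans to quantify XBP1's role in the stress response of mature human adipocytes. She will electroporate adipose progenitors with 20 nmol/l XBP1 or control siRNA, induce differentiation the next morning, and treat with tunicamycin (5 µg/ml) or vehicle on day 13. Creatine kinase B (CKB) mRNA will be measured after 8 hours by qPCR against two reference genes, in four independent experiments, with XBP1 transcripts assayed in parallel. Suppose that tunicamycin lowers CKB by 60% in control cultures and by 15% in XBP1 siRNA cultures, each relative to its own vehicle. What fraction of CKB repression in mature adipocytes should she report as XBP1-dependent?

The tempting calculation is (60 − 15)/60, or 75%, but I need both cultures to be equivalent adipocytes for that to hold. Here the knockdown is strongest as differentiation begins, and XBP1 supports adipogenesis. The knockdown cultures are therefore likely to reach day 13 with fewer or less mature adipocytes.

Would using each culture's own vehicle cancel that? It corrects baseline expression, but not responsiveness. If tunicamycin mainly represses the CKB expression that comes with maturation, poorly differentiated cultures have less to lose. That could plausibly explain much of the gap, and reference genes wouldn't reveal it.

I also wonder how much silencing survives two weeks. It can persist in non-dividing cells, and her XBP1 assay will check this. However, continued knockdown wouldn't exclude altered maturation, while recovered XBP1 would point towards it.

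I wouldn't report any fraction from this design. She can say that XBP1 siRNA given before differentiation reduced later repression from 60% to 15%. To estimate the contribution in mature cells, she should transfect already differentiated adipocytes, around day 10, confirm loss of spliced XBP1 during treatment, and check that lipid accumulation, ADIPOQ, PLIN1 and baseline CKB are comparable between groups.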